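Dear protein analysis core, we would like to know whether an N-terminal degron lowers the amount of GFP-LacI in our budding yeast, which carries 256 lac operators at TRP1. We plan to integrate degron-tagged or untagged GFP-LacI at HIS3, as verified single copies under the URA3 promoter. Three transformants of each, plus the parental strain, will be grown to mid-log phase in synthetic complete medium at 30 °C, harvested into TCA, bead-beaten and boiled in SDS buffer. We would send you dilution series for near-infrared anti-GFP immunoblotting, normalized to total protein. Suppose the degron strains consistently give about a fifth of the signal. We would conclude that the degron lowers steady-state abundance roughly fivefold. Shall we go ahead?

The main question is whether a fivefold difference on the blot could arise without a similar difference in the cells. Unequal extraction is one route, because some GFP-LacI is bound to the operator array, and that fraction could be larger when the protein is scarce. A native lysate might lose it with the chromatin pellet. Here, however, bead-beating in TCA followed by boiling in SDS should release noncovalently bound protein in both strains. TCA also stops proteolysis quickly, making it unlikely that the degron protein is selectively destroyed after harvest.

Detection could mislead if the tag hid the epitope or the signal saturated. Both proteins carry the same GFP and will be denatured, so masking is improbable, and immunoblotting does not depend on chromophore maturation. The dilution series will show whether the weaker band lies in the linear range, while the parental strain identifies background bands. Ubiquitinated forms could migrate above the main band, but these are usually short-lived and unlikely to hold four fifths of the protein. Substantial cleavage to free GFP would be visible on the same blot.

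Expression could also differ for reasons unrelated to the tag. Verified single copies at one locus, a shared promoter and the same medium and growth phase leave little room for this, and agreement among three transformants argues against a clonal accident. The array might shelter some bound protein from degradation, but that would be a real contribution to abundance in these strains. Finally, an added N-terminal sequence could reduce translation or transcript stability. That would matter for a claim about faster degradation, but your conclusion concerns only the steady-state amount, which holds under either mechanism.

None of these risks seems likely to produce a false result, so go ahead as planned. A consistent fifth of the signal would support, with good confidence, roughly fivefold lower abundance under these growth conditions.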